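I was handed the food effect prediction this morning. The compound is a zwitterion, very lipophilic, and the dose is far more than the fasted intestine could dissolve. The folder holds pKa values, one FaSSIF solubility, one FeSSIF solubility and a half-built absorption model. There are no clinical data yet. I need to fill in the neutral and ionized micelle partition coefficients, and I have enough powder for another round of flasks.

Neither medium contains fatty acid. Oleic acid could halve my fasted solubility and push the fed value up or down depending on pH, so these numbers might overstate fasted exposure and understate the meal's effect. Support for that is thin, so I should measure it. I'll run both media with and without oleic acid plus cholesterol, fasted at pH 6.5 and fed at 5, 6.5 and 7. Because the model ignores composition, I'll fit the standard and supplemented pairs separately. I'll report both predictions, provisionally favouring the supplemented one until fasted clinical data arrive.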